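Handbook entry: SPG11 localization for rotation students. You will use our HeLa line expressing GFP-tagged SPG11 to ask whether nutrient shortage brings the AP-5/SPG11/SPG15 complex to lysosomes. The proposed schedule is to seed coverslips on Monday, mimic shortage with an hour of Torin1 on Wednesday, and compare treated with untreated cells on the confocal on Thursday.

Puncta appear when the complex gathers on lysosomes, which depends on the Rag GTPases. In HeLa cells, starvation increases this recruitment, while Torin1 pushes it below the fed level. Both lower mTORC1 activity, yet Torin1 alone would answer your question backwards.

1. Prepare fed, starved and Torin1 coverslips together, because each treatment needs its own comparison with the fed baseline.
2. Starve in PBS containing calcium and magnesium, after three washes to remove nutrients. Give Torin1 at 250 nM in medium. Run both for 1 h at 37°C.
3. Fix in 3% formaldehyde and permeabilize with 0.1% saponin to admit antibodies.
4. Stain GFP together with mTOR, since starvation releases mTOR from lysosomes and Torin1 leaves it there. Identify lysosomes with LAMP1 in parallel.
5. Take unsaturated images with identical settings. Count puncta at one threshold in at least 20 cells per condition, with three replicates. Ignore overall brightness, which released protein can raise.
6. Answer the nutrient question from starved versus fed cells, and report Torin1 separately.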